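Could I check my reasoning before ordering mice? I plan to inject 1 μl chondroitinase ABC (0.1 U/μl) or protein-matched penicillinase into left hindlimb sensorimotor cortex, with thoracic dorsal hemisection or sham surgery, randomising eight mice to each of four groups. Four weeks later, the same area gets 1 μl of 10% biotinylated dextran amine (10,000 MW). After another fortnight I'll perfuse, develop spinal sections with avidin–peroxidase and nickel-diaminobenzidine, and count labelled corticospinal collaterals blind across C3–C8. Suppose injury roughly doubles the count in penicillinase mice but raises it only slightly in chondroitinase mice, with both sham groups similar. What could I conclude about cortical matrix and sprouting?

My first question is whether chondroitinase could lower the count by killing corticospinal neurons or reducing tracer uptake. To turn a doubling into a slight rise, it would have to remove something approaching half the labelling. That should also lower the count in chondroitinase shams, yet the sham groups are similar. Penicillinase matches the needle damage and protein load, and the tracer goes in four weeks later, well after the acute disturbance.

Could the loss occur only when enzyme and axotomy are combined? I can't strictly exclude that, but corticospinal neurons largely survive a distant thoracic lesion, and chondroitinase is generally well tolerated, so a loss that large seems unlikely. Expressing collaterals per labelled main-tract axon in the upper cervical cord would check this in the same tissue and correct for variable injections.

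Provided the injury-by-enzyme interaction holds, I would conclude that digesting cortical chondroitin sulphate blunts the injury-induced increase in cervical collaterals from hindlimb corticospinal neurons, with little effect on baseline counts. Intact cortical matrix therefore appears to support this sprouting. I wouldn't attribute the effect specifically to perineuronal nets, since the enzyme also digests diffuse matrix, but the design is sound and I would order the mice.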